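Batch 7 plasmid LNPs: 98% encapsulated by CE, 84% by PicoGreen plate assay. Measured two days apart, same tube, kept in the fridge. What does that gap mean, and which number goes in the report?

I'd report 84%, labelled as encapsulation by PicoGreen, unless CE is your specified or validated method. Give the CE result alongside it, with both dates.

The gap is 2% versus 16% unencapsulated DNA, too large for ordinary scatter, and most likely reflects what each method measures. CE counts DNA that migrates separately from the particles. PicoGreen counts anything the dye can reach, including DNA on the surface or in leaky particles. CE can also overstate encapsulation if free plasmid is poorly recovered or hidden under the particle peak. Suspect overlap if you use an mRNA method with normal polarity and pressure, where plasmid and stained particles can migrate together.

The plate assay can read low too. Incomplete lysis underestimates total DNA, and standards without matching Triton bias the result. Two days in the fridge rarely explains this much, and leakage only fits if CE came first.

To settle it, run both on the same day, with and without a spike of free plasmid equal to 10% of total DNA. Poor recovery identifies the biased method. If the spike lands under the particle peak, try a neutral coating and reversed polarity (about −10 kV with 0.6 psi) to bring free DNA out first, and quantify against plasmid standards. Check also that more Triton doesn't raise the total. If both unchanged methods now show about 84%, the sample probably changed.

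If the gap persists, treat an aliquot with DNase I, stop with EDTA and repeat PicoGreen, including naked plasmid as a digestion control. Loss of the accessible signal supports exposed DNA, while a persistent signal suggests dye entering particles that still protect it.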